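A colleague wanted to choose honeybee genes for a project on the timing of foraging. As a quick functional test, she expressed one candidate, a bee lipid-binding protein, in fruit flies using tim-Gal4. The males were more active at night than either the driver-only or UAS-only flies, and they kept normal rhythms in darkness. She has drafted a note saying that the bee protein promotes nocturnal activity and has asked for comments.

Most people would first repeat the crosses with more flies. That would sharpen the estimate without identifying its cause. With tim-Gal4, making even an unrelated protein can redistribute activity between day and night, leaving period and rhythm strength intact. Neither of her controls makes a driven protein, so the whole effect could be unrelated to what the bee protein does.

She should instead cross the driver to UAS-lacZ and UAS-luciferase alongside her candidate, matching background, copy number and ideally vector and landing site. Adding the outcrossed driver and three outcrossed UAS lines makes seven genotypes. She should monitor about 32 flies of each together, through five light-dark days and at least four dark days.

For each lighting condition, she should score individuals as (D − N)/(D + N), where D and N are mean day and night activity, and apply ANOVA with Tukey's test. The candidate must differ consistently from both unrelated proteins and its parental controls, and the UAS-only lines must not explain the gap. Until then, her note should describe a shift of unresolved specificity.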